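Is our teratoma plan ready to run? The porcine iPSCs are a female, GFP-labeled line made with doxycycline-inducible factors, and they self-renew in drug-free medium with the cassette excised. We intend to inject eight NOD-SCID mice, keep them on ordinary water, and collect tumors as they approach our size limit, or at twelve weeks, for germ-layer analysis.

The line's origin made me pause, because cells created with an artificial stimulus will spend months without it. If cells still need such a stimulus, their grafts may fail to grow or may recede. Doxycycline-dependent pig tumors can halve in diameter within a week of withdrawal, probably through a lingering need for the transgenes, which is why they are grown large on the drug and harvested soon after it stops.

That requires cells that rely on the inducible factors. Yours renew with the cassette gone, so doxycycline has nothing to switch on, and plain water deprives them of nothing.

Run the ordinary assay as written. Monitor the mice as usual, collect at your planned endpoints, and assess the three germ layers by histology and staining in GFP-positive tissue.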